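# Wild-type littermates in Dio3 intercrosses can be small and malformed, hiding fetal phenotypes

When phenotyping knockout fetuses, it is natural to intercross heterozygous mice and treat wild-type littermates as normal. In C57BL/6J Dio3 intercrosses, those littermates are themselves affected. Dio3 encodes an enzyme that inactivates thyroid hormone in the uterus, placenta and fetus.

At embryonic days 13.5–14.5 (E13.5–14.5), fetal and placental weights do not differ among littermate genotypes. Yet all three genotypes are lighter and have heavier placentas than fetuses of wild-type parents. Palate and heart defects are most frequent and severe in nulls, but also occur in some heterozygous and wild-type littermates. Fetuses of wild-type parents lack them.

Dio3 deficiency in the mother or neighboring fetuses may alter thyroid hormone exposure and delay development. This explanation isn't established, and differences in breeder background could also separate the crosses.

1. Add wild-type × wild-type matings at every collection age. They reveal weight differences that littermate comparisons miss entirely. Run them concurrently with same-colony breeders matched for age and parity, since an unmatched cross could create a false phenotype.

2. Keep four groups: the three intercross genotypes and wild types from wild-type parents. Compare between crosses as well as within litters, and never pool the two wild-type groups.

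3. Analyze each age separately. By E18.5, the fetal weight difference reverses, with intercross fetuses now heavier (nulls only slightly), and the placental difference largely disappears.

4. Score defects in all four groups. Plotting them against weight and looking again near term works well. At E14.5, low weight separates affected from normal fetuses more sharply than genotype does, but don't assume that the defects are delays that later correct.

5. Check any gap between the wild-type groups using litter means from tightly timed matings, with the heterozygotes' wild-type siblings as control breeders. If it persists, report both baselines. Run reciprocal heterozygote × wild-type crosses and measure hormones before attributing it to the mother or to hormone exposure.

Littermates remain the right control for the effect of a fetus's own genotype. They suffice to detect the nulls' raised serum T3 and T3-responsive gene expression at E18.5 and, on backgrounds where nulls survive, their poor postnatal growth and adult skull and brain defects. The masking is known for one Dio3 line on C57BL/6J, and its reach to other genes, backgrounds and species isn't established. Start with the same design in similar lines, and don't assume that a gene with no uterine or placental role is exempt.

Before concluding that fetuses develop normally because they match their wild-type littermates, compare them with fetuses of wild-type parents.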